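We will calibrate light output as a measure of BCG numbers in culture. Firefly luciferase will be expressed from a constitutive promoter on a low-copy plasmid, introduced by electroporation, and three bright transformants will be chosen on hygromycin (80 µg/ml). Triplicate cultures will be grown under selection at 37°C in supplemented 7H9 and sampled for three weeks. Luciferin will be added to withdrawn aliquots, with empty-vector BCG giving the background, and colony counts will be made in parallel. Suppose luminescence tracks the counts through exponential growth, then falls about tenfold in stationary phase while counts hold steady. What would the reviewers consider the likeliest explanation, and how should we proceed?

I start from the tenfold fall in light per colony-forming unit. Firefly luciferase needs ATP, oxygen and luciferin. Growing cells hold roughly millimolar ATP, against a Km of roughly 0.1 mM, so a tenfold ATP drop alone might only halve the light. I would therefore expect less active enzyme too, since even constitutive expression slows in stationary phase while luciferase keeps decaying.

Could making luciferase burden the cells? At roughly a percent of protein or less, it might slow growth slightly, but that would not dim a steady population tenfold. Plasmid loss would require about 90% of cells to go dark, which is unlikely under hygromycin with little division.

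I also wonder whether dense aliquots run short of oxygen or absorb light. That could contribute, and reading a freshly aerated tenfold dilution would reveal it within minutes.

I expect reviewers to favour reduced metabolic activity in viable stationary cells, with lower ATP and luciferase levels. I would calibrate light against counts over the exponential range only, and use plating for stationary cultures. To confirm, I would measure ATP, assay lysates with excess ATP and luciferin, and check that light per cell recovers in fresh medium.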